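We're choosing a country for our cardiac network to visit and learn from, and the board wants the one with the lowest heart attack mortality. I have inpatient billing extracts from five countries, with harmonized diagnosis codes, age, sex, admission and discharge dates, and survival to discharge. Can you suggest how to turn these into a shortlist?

A simple ranking could reward a country for billing early deaths as outpatient visits, which keeps them out of your extracts. Harmonized codes cannot fix that, so ask how each country records these patients.

If practices differ, remove every stay with identical admission and discharge dates, including survivors, in all five countries. Divide remaining deaths by remaining cases, standardize by age and sex, and show the board both rankings. Be wary of a leader whose advantage disappears. Evidence for this correction covers only Germany and America, so seek emergency death counts to check your shortlist.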